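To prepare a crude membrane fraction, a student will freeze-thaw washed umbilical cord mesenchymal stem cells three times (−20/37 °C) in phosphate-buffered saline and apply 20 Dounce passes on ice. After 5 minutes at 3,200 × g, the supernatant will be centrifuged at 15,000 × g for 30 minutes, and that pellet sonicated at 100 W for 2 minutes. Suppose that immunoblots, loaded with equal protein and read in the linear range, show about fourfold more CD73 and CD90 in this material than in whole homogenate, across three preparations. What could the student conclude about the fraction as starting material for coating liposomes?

CD73 and CD90 are plasma membrane proteins, so a fourfold increase at equal protein loading indicates enrichment of surface membrane. Could nuclei have carried through? They sediment at roughly 600 to 1,000 × g, so five minutes at 3,200 × g should remove them and their larger fragments. Any nuclear material released by freeze-thawing that reached the final pellet would add protein without either marker, lowering the measured enrichment. It could not create it.

The student can conclude that the method reproducibly yields a crude membrane fraction, enriched about fourfold in these surface markers, which is suitable starting material for coating liposomes.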